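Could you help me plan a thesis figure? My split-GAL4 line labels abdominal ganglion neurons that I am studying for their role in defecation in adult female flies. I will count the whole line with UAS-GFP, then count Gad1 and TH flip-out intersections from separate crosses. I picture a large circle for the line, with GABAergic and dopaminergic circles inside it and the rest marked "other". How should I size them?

An intersection can have fewer cells than its parent without being contained in it. In one female abdominal ganglion line, the Gad1, VGlut and TH intersections each fall below the parent count, yet Cha, Gad1 and VGlut together come to almost twice that count. Your two crosses could look perfectly reasonable and conceal the same mismatch. Nested circles would claim membership you have not measured, and "other" would be a subtraction resting on that claim.

Add Cha and VGlut crosses. Plot every genotype in its own column, with one dot per female, the mean, the spread and the sample size. In the legend, say how the Cha, Gad1 and VGlut total compares with the parent.

If you want a proportion too, stain roughly six ganglia per genotype for GFP, GABA and nuclei, keep imaging constant, and score coded files. Take the proportion only from the parent flies, dividing their GABA-positive GFP cells by all their GFP cells.

For the thesis, replace the circles with five side-by-side columns and drop "other".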